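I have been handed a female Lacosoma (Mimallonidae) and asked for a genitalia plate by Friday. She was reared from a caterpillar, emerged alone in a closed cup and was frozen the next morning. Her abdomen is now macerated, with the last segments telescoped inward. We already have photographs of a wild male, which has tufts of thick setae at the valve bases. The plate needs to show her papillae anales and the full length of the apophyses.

Is there anything I could lose by extending her straight away? In a female that may have mated, pouches beside the papillae anales can hold loose setae, apparently from the male, and extension can push most of them out. That would call for photographing her retracted and saving the contents. But this one emerged alone and never met a male, so she cannot have received any. I will clean the abdomen, extend the segments, stain lightly and photograph as usual. Any pouches she has will show in the extended views.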